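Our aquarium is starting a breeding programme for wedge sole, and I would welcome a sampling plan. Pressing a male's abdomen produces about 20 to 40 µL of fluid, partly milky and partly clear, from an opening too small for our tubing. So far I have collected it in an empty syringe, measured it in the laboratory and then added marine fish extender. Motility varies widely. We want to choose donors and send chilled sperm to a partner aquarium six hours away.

The clear fluid arriving with the milt is probably urine, and without a catheter you are unlikely to exclude it. Urine can alter osmolality and pH enough to activate sperm early, so they may be deteriorating before you reach the laboratory. A good donor could then look poor. Rejecting mixed drops would sacrifice much of your tiny yield, so have them meet extender the moment they leave the fish.

1. Before catching a male, fill the tip end of a 1 mL syringe with 80 µL of extender, four times your lower yield, and note the reading. Modified Leibovitz is used for Senegalese sole, but confirm that it keeps your sperm still and lets them activate afterwards.
2. Massage the testes gently several times and stroke along the ducts towards the opening.
3. Take each drop into the extender immediately, including the first and any mixed with clear fluid. Mix gently.
4. Now measure the total by pipette in a microtube and subtract 80 µL.
5. Complete the dilution to four volumes of extender. A total of 110 µL means 30 µL of milt and calls for another 40 µL. If the yield was below 20 µL, record total volume divided by milt volume as the dilution factor.
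6. Keep the tube over ice, then store and ship it at 4°C.
7. Add 1 µL to about 20 µL of seawater and score motility at 30 seconds, three times over. Reject samples that barely move, whatever their colour. Expect a decline in transit, and have your partner retest on arrival.

Support for this approach comes from motility in Senegalese sole, so check it in your species. Collect both ways from each male, alternating which goes first, and compare immediately and after six hours. For each method, report how many samples remain motile and the motility among those.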